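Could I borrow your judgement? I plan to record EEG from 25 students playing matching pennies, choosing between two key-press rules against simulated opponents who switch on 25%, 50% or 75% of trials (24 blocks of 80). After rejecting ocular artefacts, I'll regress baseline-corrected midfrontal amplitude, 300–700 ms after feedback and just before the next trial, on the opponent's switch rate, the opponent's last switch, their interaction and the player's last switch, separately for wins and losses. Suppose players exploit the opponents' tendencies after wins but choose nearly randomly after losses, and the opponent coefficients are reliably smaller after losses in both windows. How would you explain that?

Your coefficients measure how much midfrontal voltage varies with the opponent's behaviour, so it is worth asking what else could vary that way.

One candidate is preparation for the next switch. After wins, the opponent's switch rate predicts the player's next choice, whereas after losses it barely does. A signal reflecting only switch effort could therefore mimic your pattern. However, switch rate predicts individual choices imperfectly, so the voltage difference between upcoming switches and repeats would have to be considerably larger than the opponent effect it generated. It would also have to be present at 300–700 ms, when feedback evaluation is prominent, and account for the coefficient on the opponent's last switch. A contribution just before the next trial is credible, but a complete explanation of both windows is less likely. Adding the upcoming switch to each regression tests it: under a pure preparation account, that term would absorb the opponent effects and their win–loss difference.

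Another possibility is that the large response to losing swamps the information. An added voltage common to losses changes the intercept, though, and extra noise mainly widens the uncertainty on unstandardised slopes. Neither should reliably shrink them, and you should have hundreds of trials of each outcome per player. If the opponent were represented equally after both outcomes, you would expect similar slope magnitudes around different means.

The likeliest explanation is that feedback changes how strongly players engage their model of the opponent. After a win, its general tendency and latest move are represented and guide the next choice. After a loss, that information is expressed more weakly and players fall back on nearly random choice, which protects them from exploitation. The model is probably set aside temporarily, since exploitation resumes after the next win.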